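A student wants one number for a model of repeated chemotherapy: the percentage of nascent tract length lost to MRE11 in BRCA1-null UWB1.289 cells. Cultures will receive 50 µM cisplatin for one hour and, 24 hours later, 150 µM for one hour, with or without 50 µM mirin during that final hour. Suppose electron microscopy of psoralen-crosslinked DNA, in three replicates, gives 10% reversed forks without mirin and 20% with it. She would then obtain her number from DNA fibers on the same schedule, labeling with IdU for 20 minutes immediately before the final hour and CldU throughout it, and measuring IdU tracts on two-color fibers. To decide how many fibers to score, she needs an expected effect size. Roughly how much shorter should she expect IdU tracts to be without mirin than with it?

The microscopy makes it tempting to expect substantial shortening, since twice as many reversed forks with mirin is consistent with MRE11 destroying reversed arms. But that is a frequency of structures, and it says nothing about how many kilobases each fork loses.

Does it even show that reversed forks were being destroyed? They could be scarce because few form, with mirin itself making reversal more common. Reading the rescue as degradation assumes that inhibiting MRE11 changes nothing else, and these cells have had a day to alter how they handle damaged templates.

Both readings fit the counts, so choosing between them takes experimental results, which are so far limited. After a cisplatin pre-dose, these cells favor PRIMPOL repriming, form few reversed forks and show no detectable tract degradation. Mirin nevertheless raises reversal. It also reduces gaps behind forks and may redirect them toward reversal, though that remains a hypothesis.

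She should expect roughly 0% shortening on this schedule. I would have her choose the smallest loss that matters to her model, say 10%, and use the variation among pilot replicates to size an experiment that could exclude it. She should include cells given only the final dose, with and without mirin, where this labeling should reveal shortening of roughly 30%. If that control works and the pretreated tracts match, she can enter a value near zero with its confidence interval, remembering that fibers miss very short resection.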